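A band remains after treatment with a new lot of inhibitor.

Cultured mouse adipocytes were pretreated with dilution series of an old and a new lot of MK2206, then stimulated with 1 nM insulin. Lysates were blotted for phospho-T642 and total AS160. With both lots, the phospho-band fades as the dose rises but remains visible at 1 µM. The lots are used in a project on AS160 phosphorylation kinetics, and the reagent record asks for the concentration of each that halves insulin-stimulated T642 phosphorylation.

These bands arise because insulin activates Akt, Akt phosphorylates AS160 at T642, and MK2206 reduces that activity in a dose-dependent way. Within the linear range of detection, the normalized signal follows the amount of phosphorylation at that site. Some signal at 1 µM is unsurprising.

A leftover band causes trouble when it stands in for Glut4 translocation, which can be fully blocked while the band persists. Dosing for that purpose needs a surface Glut4 assay and rescue with Akt2-W80A. Here, the requested quantity is T642 phosphorylation itself, so ordinary densitometry answers the question.

1. Confirm that both lots were tested on the same batch of cells, with matched starvation, pretreatment, stimulation and solvent concentration. Include samples with and without insulin at every dose and in vehicle.
2. Run a lysate dilution series to verify that both antibodies respond linearly, and exclude saturated exposures.
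3. Subtract local background, then divide each phospho-T642 signal by its total AS160 signal.
4. At each dose, subtract the unstimulated value from the stimulated value. Divide by the equivalent difference for vehicle on the same blot.
5. Plot this fraction against log concentration and fit an inhibition curve, allowing a lower plateau above zero. Read off where it crosses 0.5. If it never does, report that halving was not reached in the tested range.
6. Repeat in at least three independent experiments, and compare the lots against the laboratory's usual acceptance range.

If the curves agree, accept the new lot. If the new one is consistently weaker, prepare a fresh stock and check dissolution and storage. Laboratories report mixed results on how much phosphorylation survives, so check your expectation against the old lot run in parallel. Enter the values as concentrations that halve stimulated T642 phosphorylation under these conditions.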